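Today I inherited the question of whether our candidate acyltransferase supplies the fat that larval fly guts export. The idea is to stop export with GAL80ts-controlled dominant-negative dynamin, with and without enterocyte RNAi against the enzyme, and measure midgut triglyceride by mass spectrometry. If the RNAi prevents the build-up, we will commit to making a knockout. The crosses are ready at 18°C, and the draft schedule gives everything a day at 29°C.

The decision depends on there being a build-up for the RNAi to prevent, and after a day there may be none. Dynamin inhibition loads the gut within 3 to 6 hours, but droplets are strongly reduced by 24, possibly because uptake eventually fails as well. Both groups could end up lean whatever the enzyme does. I need to harvest at about 6 hours.

1. I will stain with Nile red at 0, 3, 6, 9, 12 and 24 hours after the shift, using our stage and diet and identically shifted driver-only controls. The known timings come from qualitative imaging of second instars, so our window could differ.
2. I will choose the earliest time at which the dynamin-only guts resemble lipophorin knockdown. If I cannot run the pilot, I will use 6 hours.
3. I will rear all groups at 18°C almost to harvest stage, then move them onto prewarmed food at about 29°C. Staggered shifts will give every pool equal induction at dissection.
4. I will assay spare guts for total triglyceride to scale the internal standard, then normalise the final values to polar lipid. I expect dynamin alone to exceed controls, but images cannot tell me by how much.
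5. I will stain siblings at harvest. If we have antibodies, I will check that lipid transfer particle has gathered at enterocyte boundaries while lipophorin distribution is unchanged. Sparse droplets in dynamin-only guts will send me to earlier times before I extend induction or blame the cross.

There is one complication. GAL80ts also controls the RNAi, and 6 hours may not deplete the enzyme, so I must verify its loss. If it needs longer, I will pair it with depletion of microsomal triglyceride transfer protein, which gives sustained retention. Any comparison between that block and dynamin should cover species proportions as well as totals.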